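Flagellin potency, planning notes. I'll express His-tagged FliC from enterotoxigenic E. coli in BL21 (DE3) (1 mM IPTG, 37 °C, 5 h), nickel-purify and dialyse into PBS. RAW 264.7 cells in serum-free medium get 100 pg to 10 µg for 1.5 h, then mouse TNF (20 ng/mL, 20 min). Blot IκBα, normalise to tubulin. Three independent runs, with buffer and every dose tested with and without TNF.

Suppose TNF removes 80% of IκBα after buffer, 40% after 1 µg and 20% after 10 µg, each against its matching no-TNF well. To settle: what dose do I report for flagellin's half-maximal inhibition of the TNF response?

Your numbers give 50% inhibition at 1 µg and 75% at 10 µg, but what is doing the inhibiting? Nickel purification and dialysis usually leave LPS in E. coli proteins. RAW 264.7 cells respond strongly to LPS and poorly to extracellular flagellin, having little functional TLR5.

Roughly 1 ng/mL of LPS would matter. In a 1 mL well, that needs only 0.1% contamination at your 1 µg dose, which is quite plausible. Serum-free medium reduces sensitivity without abolishing it. Over 90 minutes, LPS drives IκBα degradation and resynthesis, TNF secretion and loss of surface TNF receptors, so added TNF does less. Because LPS rises with protein dose, this mimics a potency curve, and neither buffer nor matched no-TNF wells separate the two.

I wouldn't report a half-maximal dose for flagellin yet. About 1 µg per well describes the preparation, and endotoxin is the likelier cause. Remove and measure the endotoxin, then repeat alongside LPS matched to the original contamination, protease-digested FliC and a TLR4 inhibitor such as TAK-242. If inhibition survives cleanup and TLR4 blockade but disappears on digestion, fit that curve and report a concentration.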